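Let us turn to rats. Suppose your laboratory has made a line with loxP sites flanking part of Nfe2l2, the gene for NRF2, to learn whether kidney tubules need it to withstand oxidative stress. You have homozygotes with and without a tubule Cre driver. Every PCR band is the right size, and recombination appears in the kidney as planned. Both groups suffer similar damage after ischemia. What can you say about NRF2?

You can say little until you know that your controls make it. An insertion can disable a gene unaided. In mice, the Atf4 allele MGI:4360510 reportedly acts as a null without Cre because its cassette disrupts the first splice donor. So sequence your insertion junctions and inspect the splice sites. Then induce NRF2 in Cre-negative homozygotes and wild-type littermates, and blot their kidneys. Subtract background, normalize for loading, and divide floxed by wild type. A value near one supports your controls. Near zero, you have been comparing two knockouts.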